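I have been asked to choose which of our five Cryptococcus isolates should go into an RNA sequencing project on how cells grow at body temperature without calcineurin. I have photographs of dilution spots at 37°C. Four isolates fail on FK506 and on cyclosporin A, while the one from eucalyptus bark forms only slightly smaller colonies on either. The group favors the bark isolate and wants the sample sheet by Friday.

The project assumes this isolate can do without calcineurin, and I don't know that yet. The drugs use different binding proteins, but both could leave the enzyme partly active here while stopping the relatives. We might end up sequencing cells that still rely on it. I expect deletion to hurt more, so I'll first compare two independent catalytic subunit knockouts with their parent, untreated, at 24°C and 37°C. Even colonies on agar won't settle it, since that advantage may vanish in shaken broth. The isolate qualifies only if its knockouts grow well in both.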